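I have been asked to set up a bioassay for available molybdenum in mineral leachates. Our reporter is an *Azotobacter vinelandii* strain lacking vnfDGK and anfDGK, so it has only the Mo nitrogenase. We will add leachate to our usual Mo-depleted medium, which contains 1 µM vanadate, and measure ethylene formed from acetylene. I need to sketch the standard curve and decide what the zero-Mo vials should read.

My instinct is to draw the curve through the origin, but the vanadate makes that unsafe. This strain still accumulates NifDK and keeps its vanadium cofactor genes, so NifDK may run on FeV-co. I should expect the zero-Mo vials to match the Mo-starved parent, at nearly 2 nmol ethylene/min/mL at OD600 1, with about 0.6% ethane.

Headspace ppm is roughly 25 × rate × OD600 × culture mL × minutes / headspace mL. Taking a rate of 1.8, my 4 mL at OD600 0.5 would put about 170 ppm into 16 mL in 30 minutes. I could easily misreport that as molybdenum.

I will strip the medium with Mo-starved cells, passage the reporter three times with ammonium and no Mo, then wash and derepress it alongside the parent. ICP-MS should show less than 0.7 pmol cellular Mo per mL at OD600 1, enough for a rate of only about 0.14.

The evidence is thin, and I cannot assume that omitting vanadate removes the baseline. I will pilot the curve with and without it.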